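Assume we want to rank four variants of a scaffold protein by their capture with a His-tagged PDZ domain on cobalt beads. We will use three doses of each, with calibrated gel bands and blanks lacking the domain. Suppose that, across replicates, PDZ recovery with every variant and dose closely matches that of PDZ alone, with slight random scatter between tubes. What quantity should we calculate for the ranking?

Begin with what reaches the gel. Let I be the bait input, r the fraction retained under a given binding condition, and h a handling factor for that tube. Recovered bait is:

B = I × r × h.

If each retained bait molecule carries an average of q prey molecules, recovered prey after blank subtraction is:

P = I × r × h × q.

Division gives P/B = q, removing both h and r. Removing h is the purpose of the correction. Removing r alters the comparison if r depends on the prey. That happens with His-YfdR on cobalt beads, where wild-type DnaA improves bait retention and F46A does not, so the ratio loses part of their difference in recovered prey.

Here, PDZ recovery matches the domain alone for every variant and dose. Hence r is common to all conditions, and division removes only handling variation. Subtract the matching blank from each scaffold measurement, divide by that lane's recovered PDZ, and rank the variants by their mean ratios at each dose.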